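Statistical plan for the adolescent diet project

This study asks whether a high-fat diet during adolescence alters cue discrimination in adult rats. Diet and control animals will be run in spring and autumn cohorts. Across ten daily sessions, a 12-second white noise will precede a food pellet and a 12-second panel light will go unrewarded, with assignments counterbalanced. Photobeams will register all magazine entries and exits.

Outcomes. We will analyze and report entries, percentage occupancy and reversed latency (12 seconds minus time to first entry). Occupancy alone could understate learning, because the most revealing measure varies among rats, cohorts and stages of training. Trials lacking activity will score zero throughout. Rats inside at onset will receive a reversed latency of 12.

Composite. Each rat will have its own principal component analysis, blind to cue identity, using the three outcomes standardized over all its trials together. This lets weights differ between animals while retaining cue and session differences. The first component, directed toward stronger approach, will be averaged per cue and session.

Inference. Mixed ANOVAs including cohort will test diet × cue and diet × cue × session. Effects limited to raw outcomes will suggest different response styles, whereas persistence in the composite will favor altered discrimination. Overall responding will be compared in raw units, since standardization removes it.

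Checks. The composite has limited validation, untested false-positive rates and imperfect comparability between rats. We will review each animal's loadings and plots for drift and for agreement with its clearest outcome.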